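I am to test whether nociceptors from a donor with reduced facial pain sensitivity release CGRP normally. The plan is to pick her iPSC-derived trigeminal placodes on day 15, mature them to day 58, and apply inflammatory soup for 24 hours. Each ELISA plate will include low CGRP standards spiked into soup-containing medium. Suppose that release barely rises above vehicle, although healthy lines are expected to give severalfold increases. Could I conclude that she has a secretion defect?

Interference of the soup with the ELISA is the obvious worry, but the spiked standards would expose that.

My concern is that the cells get purified before they have finished becoming what I want to measure. When neighbours help to maintain an identity, removing them can yield healthy cells of another kind, and their missing function looks like disease.

Here the discarded neighbours are the flat cells, which probably supply a fate signal that nobody has identified. Picked placodes turn non-peptidergic even in healthy lines. I would be blaming the donor for something that my handling produces, so no, I couldn't conclude it.

To get soup-responsive CGRP neurons, I must keep the flat cells. Around day 15, I'll lift everything with Accutase, dissociate gently to single cells, and seed 200,000 total cells/cm² on Matrigel in medium containing 2 µM forskolin. Healthy lines will go through the same steps alongside hers. Only if they show roughly a three- to fivefold rise will I read anything into a flat response from her cultures.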